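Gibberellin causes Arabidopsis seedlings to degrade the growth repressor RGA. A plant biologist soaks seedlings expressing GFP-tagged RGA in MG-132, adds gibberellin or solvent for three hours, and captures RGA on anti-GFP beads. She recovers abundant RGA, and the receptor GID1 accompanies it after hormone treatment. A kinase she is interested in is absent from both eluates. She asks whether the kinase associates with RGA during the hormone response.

**Does recovering GID1 make the negative trustworthy?** It does not. Proteasome inhibition can boost the bait and one partner while diminishing another.

**What should she do next?** She should shorten the hormone treatment until enough RGA survives without MG-132, using more seedlings as needed. She should then run solvent and hormone with and without inhibitor together, comparing kinase signal above background per unit of captured RGA.

**Must the kinase then appear?** It may still be absent. The warning rests on limited evidence from human cells, so only her comparison can show whether it applies here.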